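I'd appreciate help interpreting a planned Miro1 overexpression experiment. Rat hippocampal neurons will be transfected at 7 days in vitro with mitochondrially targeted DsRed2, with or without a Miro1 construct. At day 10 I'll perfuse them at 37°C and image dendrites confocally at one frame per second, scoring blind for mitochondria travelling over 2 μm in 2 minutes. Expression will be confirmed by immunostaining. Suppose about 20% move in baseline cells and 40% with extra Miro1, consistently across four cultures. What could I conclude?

Your readout is the number of red objects travelling over 2 μm divided by the number you can resolve, so it is worth asking whether that ratio could double without any extra transport.

The denominator is the first candidate. Extra Miro1 can elongate or cluster mitochondria, and merging stationary ones would raise the moving percentage by itself. However, starting with 20 movers and 80 stationary objects, you would need those 80 to collapse into 30 while the movers stayed separate. That would halve the count per length of dendrite and be conspicuous in your images. Modest elongation would fall well short, and counting movers per length of dendrite in the same movies would show this directly.

The other candidate is apparent movement from perfusion drift, shape changes or differences in reporter brightness. Drift shifts neighbouring mitochondria together and should affect both groups, while 2 μm is well beyond ordinary jitter. At one frame per second, real runs are easy to follow. Co-transfection could alter DsRed2 brightness, but you would have to miss more than half the baseline movers to create this difference, which is unlikely with a bright matrix marker. If Miro1 had no effect on transport, you would expect both groups to stay near 20%.

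You could therefore conclude that Miro1 overexpression roughly doubles the fraction of dendritic mitochondria moving within a two-minute window under these conditions. That fits its role in coupling mitochondria to motors and suggests that its abundance limits how many are mobile at baseline. The measurement does not itself establish higher speed, recruitment of a particular motor or a requirement for endogenous Miro1, but the increase in the mobile fraction stands.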